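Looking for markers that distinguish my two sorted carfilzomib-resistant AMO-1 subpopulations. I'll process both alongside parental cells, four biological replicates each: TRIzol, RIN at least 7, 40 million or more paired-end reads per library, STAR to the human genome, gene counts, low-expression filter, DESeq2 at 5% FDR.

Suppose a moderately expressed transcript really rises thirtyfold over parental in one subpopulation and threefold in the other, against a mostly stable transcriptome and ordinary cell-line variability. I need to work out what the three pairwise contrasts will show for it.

I picture the transcript in a cell being collected, pelleted and lysed. Until TRIzol arrives, the cell can respond to waiting, recent sorting or carfilzomib exposure. That could move a heat-shock or immediate-early transcript severalfold, but brief, matched handling should barely affect a typical message, and here the rises are given as real. Lysis then stops both transcription and degradation.

Could library preparation or alignment distort them? The molecule meets capture, amplification and mapping biases, but its sequence is the same in every group, so these largely cancel. Erasing even the smaller rise would require a consistent, nearly threefold bias between groups, which is implausible with reasonably intact RNA processed together. The mostly stable transcriptome also anchors normalisation.

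If parental cells give roughly 300 counts, the subpopulations give about 9,000 and 900. With roughly 20–30% biological variation and four replicates, I estimate standard errors of 0.2–0.3 log2 units.

I therefore expect all three contrasts to pass 5% FDR, with log2 fold changes near 4.9 for the high subpopulation against parental, 1.6 for the lower against parental, and 3.3 between subpopulations. The transcript will appear upregulated in both resistant populations, yet distinguish them quantitatively by its tenfold difference.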